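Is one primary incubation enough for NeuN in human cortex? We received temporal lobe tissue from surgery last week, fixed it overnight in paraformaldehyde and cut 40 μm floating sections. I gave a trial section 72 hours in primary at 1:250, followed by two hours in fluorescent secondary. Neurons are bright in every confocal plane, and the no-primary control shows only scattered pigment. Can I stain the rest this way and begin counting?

Yes, go ahead. A single incubation can fall short in brain that has spent years in fixative, where some antibodies label faintly or only near the cut faces. Such tissue often needs one or two more 72-hour rounds of fresh primary. Yours was fixed overnight, so it has not undergone that prolonged cross-linking, and bright neurons in every plane show that the antibody reaches the center. Keep your dilution and timing, include a no-primary control in each batch, and count as usual with the same imaging settings throughout.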